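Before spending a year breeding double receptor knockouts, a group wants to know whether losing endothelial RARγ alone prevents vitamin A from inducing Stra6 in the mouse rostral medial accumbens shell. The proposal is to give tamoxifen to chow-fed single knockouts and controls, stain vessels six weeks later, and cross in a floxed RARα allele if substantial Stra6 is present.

**1. Why is this a poor rule for starting the cross?**

On chow, RARγ deletion lowers Stra6 in these vessels only moderately. The rule would therefore trigger the cross even though most early induction requires RARγ.

**2. Which experiment answers the group's question?**

Remove the receptor before providing its ligand. Give dams vitamin A-free feed from embryonic day 14 and wean onto it. Treat both genotypes with tamoxifen at four weeks, supply 14,000 IU/kg at five, and collect at six, alongside mice left depleted. Compare the gain over that baseline between genotypes. Controls recover their staining, and knockouts gain very little.

**3. When would a second receptor deserve attention?**

One might maintain Stra6 or induce it slowly, which a week of refeeding does not test. Before pursuing that idea, pair Stra6 staining with in situ hybridisation for the deleted exon, verifying the probe on Cre-negative tissue. Stained cells that retain the exon call for better deletion. For now, the group should postpone the cross and run the refeeding experiment in single knockouts.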